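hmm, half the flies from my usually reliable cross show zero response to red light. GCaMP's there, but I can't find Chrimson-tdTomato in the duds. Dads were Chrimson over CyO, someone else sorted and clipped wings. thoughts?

Your duds are most likely the CyO siblings. Half the offspring of those dads inherit the balancer instead of Chrimson, which fits both the ratio and the missing tdTomato. Curly probably wasn't selected against, and clipping hid the evidence.

Ask the sorter what they kept, and screen the remaining flies for tdTomato before recording. Exclude duds by missing expression rather than by missing response. The positive flies should be fine.

Next time, pick straight wings before clipping. Curly can be subtle in flies raised at 18°C, so rear at 25°C, or use homozygous Chrimson dads if they're healthy.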